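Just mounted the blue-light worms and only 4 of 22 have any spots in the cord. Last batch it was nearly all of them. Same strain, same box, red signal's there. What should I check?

My best bet is that they got less light, or that the spots dissolved between the box and the scope. The quickest test is to give a freshly mounted worm 30 to 60 seconds of blue light through the GFP channel, then watch the red for several minutes. If spots appear, the construct works and the problem is dose or timing. No response is less informative if yours normally takes hours.

I'd check in this order:

1. Measure the light at agar level, since LEDs and power supplies can weaken while still looking bright. Confirm that the timer ran its full program, and look for stacked plates, condensation, labels on lids or thicker lawns. Use a single layer of thinly seeded plates in the original position.

2. Compare the delay between lights off and imaging. If this is Cry2, fresh clusters can disperse within tens of minutes. If your four positives were among the first you scored, that's a strong hint. Mount five at a time and leave the rest under the light. TDP-43::Cry2olig inclusions built up over days can last for hours yet dissolve overnight, so if that's your fusion, check whether the light ended last night and the red is now mainly nuclear. This may not hold for every strain, so test yours by scoring separate sets after 0, 6, 12 and 24 hours of darkness.

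3. Check age and temperature. Younger worms often aggregate less, and starvation or a different box temperature can shift the response. Pick well-fed L4s and induce at the same age as last time.

4. Compare brightness with the last batch at identical settings. Clustering depends steeply on concentration, so visible red can still be below threshold. If the four positives are the brightest, suspect expression, especially with an array. Propagate bright animals or thaw an earlier stock.

If the rest of the plate is still around, put it back under the light now and score a few straight from the box after a full exposure. Next run, compare your usual exposure with double the duration and a foil-wrapped control, scoring about 20 each immediately and another set after 30 minutes in darkness. If even the longer exposure fails with prompt imaging and normal output, go to the frozen stock.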